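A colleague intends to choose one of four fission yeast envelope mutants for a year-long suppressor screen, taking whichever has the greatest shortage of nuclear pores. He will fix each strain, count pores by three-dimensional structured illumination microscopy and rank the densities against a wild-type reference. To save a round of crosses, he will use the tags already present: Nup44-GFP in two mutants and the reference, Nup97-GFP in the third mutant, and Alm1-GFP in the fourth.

The crosses are needed, because this ranking could select a tag instead of a phenotype. Counts differ reproducibly among strains with different tagged nucleoporins. Alm1 can be expected to miss about half the pores, so the fourth mutant could win with no shortage at all.

He should move Nup44-GFP into every mutant and process the reference alongside them each time, using matched cell cycle stages and unchanged detection settings. Each nucleus's score is its count per surface area divided by that experiment's mean reference density. He can then compare those scores across replicates.

Will this guarantee the right choice? No. It removes the marker mismatch, but normalizing has no demonstrated advantage over raw densities, and a tag's offset may not stay constant across mutants. Crowded pores will still be missed, probably more so where they cluster.

He should therefore retest the leader with a second marker and its own control, and measure total nuclear fluorescence per surface area in unreconstructed images. Commit the screen to a mutant in which both density and fluorescence fall.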